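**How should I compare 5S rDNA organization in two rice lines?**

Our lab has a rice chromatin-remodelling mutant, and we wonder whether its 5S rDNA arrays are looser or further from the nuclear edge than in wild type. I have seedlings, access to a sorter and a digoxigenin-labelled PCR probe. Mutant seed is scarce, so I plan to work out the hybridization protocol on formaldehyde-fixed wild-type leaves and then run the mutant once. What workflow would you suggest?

Spend some mutant seed on the pilot. A formaldehyde treatment that gives excellent wild-type FISH can abolish the signal in a mutant, and high copy number is no guarantee against this. Crosslinks may restrict denaturation or probe entry, although the mechanism is unproven.

1. Prepare 0.1%, 0.3% and 1% formaldehyde. Stock volume equals final volume × target concentration / stock concentration. For 20 mL final volumes, use 125 µL, 375 µL and 1.25 mL of 16% stock, respectively.

2. Fix both genotypes at every concentration. This matters most. Thirty minutes under vacuum is a conventional start, and time and temperature must match throughout. Sort and hybridize the samples in parallel.

3. Record the fraction of intact nuclei with signal in each sample. Include faint, spread-out signals, since accepting only bright dots could remove the very phenotype you want.

4. Pick one concentration that gives high, comparable detection and intact DAPI outlines in both lines.

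5. If the mutant shows nothing, test the probe on its chromosome spreads, fixed in 3:1 ethanol and acetic acid. Signal on those means that the target is present and preparation is the likely problem, so try less formaldehyde.

6. Verify that lightly fixed wild type retains its usual pattern. That cannot rule out damage confined to the mutant, so compare nuclear size and shape before and after hybridization too.

7. Measure signal volume and distance to the edge in samples fixed alike, and publish the detection rates with them.

I include 0.1% because it is a useful starting value for Marchantia lacking the lamin-like protein NMCP. The evidence is qualitative and limited to one repeat, so let your pilot decide for rice. Directly labelled oligos may tolerate more fixation than your antibody-detected probe. If you also do protein immunostaining, this advice gives you no reason to change its fixation.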